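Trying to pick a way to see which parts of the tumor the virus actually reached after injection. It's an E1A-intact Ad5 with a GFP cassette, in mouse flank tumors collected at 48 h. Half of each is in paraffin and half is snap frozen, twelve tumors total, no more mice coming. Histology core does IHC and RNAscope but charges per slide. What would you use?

I'd use E1A RNAscope on the paraffin halves, assuming the tumor cells are mouse. Infection in mouse cells can stall after early gene expression, leaving E1A detectable with little or no GFP or hexon, so staining for either could underestimate reach. That's likeliest if GFP is tied to late expression, but even a CMV promoter needs checking in your line. For human xenografts, use anti-GFP IHC, which is cheaper and maps infected cells with good morphology.

1. Pilot E1A and GFP on adjacent sections from two injected tumors, with uninfected tissue and an infected cell pellet as controls. Include the core's control probes and an RNase-treated section, since E1A probes can also bind viral DNA.

2. Stain all twelve at two or three levels about 500 µm apart, since distribution after injection is patchy. Ask whether several tumors can share a slide to cut costs.

3. Have adjacent sections cut in the same session, one for H&E to show necrosis and the needle track, and spares for repeats.

4. Scan whole sections and report the percentage of viable tumor that is positive.

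If GFP marks the same areas as E1A in the pilot, use the cheaper IHC for all twelve. Keep the frozen halves for viral genome qPCR and E1A RT-qPCR, since native GFP fluorescence is unreliable in unfixed frozen sections.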